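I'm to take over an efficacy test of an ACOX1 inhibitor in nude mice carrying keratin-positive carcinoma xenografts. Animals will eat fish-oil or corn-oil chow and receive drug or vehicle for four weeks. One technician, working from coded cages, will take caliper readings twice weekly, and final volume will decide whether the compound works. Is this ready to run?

Observer bias is the obvious worry, but the coded cages cover that.

What bothers me is that we'd credit a whole measurement to one contributor, which inflates it whenever others chip in. Prussian Blue nanoparticles moved from water into neutral buffer lose absorbance partly through a reversible pH shift, so calling the entire drop decomposition exaggerates the damage.

Our calipers would call the entire lump cancer. We could overcount survivors and shelve a working drug.

So, not yet. On fish oil, ACOX1 inhibition can deplete cancer cells without measurable shrinkage, apparently because fluid, necrosis and possibly stroma fill the space. I'll drain and weigh each tumor, scan whole sections at three levels, and score non-necrotic, pan-keratin-positive cells blind. Their share of tissue area times drained weight will be my primary endpoint, with size and weight secondary.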